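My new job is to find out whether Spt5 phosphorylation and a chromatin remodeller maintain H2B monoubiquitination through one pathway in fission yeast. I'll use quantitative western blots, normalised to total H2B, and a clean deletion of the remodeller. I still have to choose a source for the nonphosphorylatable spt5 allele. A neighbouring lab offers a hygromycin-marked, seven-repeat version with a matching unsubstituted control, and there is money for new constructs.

Unequal histone loading could distort the blots, but normalising to total H2B deals with that.

The less obvious issue is that the offered allele differs from nature in two ways, only one of which interests me. An incidental change like that can use up a system's tolerance without producing a phenotype. Its effect then emerges in the double mutant, where it gets credited to the two intended mutations.

Here the incidental change is the loss of eleven of Spt5's eighteen repeats. If ubiquitination collapsed in the double, I might announce two independent inputs when length had been buffering one pathway. Shortening does create such synergy with the Prf1 phospho-binding mutant in reporter silencing. How it does so is unresolved, and I can't know whether my remodeller will behave similarly.

I must therefore count the short array as a mutation in its own right. A normal-looking matched control wouldn't clear it, and neither would similar blots from short and long phosphosite single mutants. I'll spend the money on synthesising eighteen repeats, each substituted, for the endogenous locus. With the borrowed strains, I can compare all eight combinations of length, phosphosite and remodeller across biological replicates. The short, unsubstituted array with the deletion should reveal any interaction due to truncation alone. My pathway assignment will wait for the eighteen-repeat double mutant.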